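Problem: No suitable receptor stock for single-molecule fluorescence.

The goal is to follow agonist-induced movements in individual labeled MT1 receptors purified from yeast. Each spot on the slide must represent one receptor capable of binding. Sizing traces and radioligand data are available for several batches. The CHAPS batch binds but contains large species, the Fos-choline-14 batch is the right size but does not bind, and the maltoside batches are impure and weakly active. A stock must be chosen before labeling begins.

Cause: None of these stocks is suitable. Oligomers put several receptors in one spot, and inactive monomers cannot report an agonist response.

Remedy: Purify again with both Fos-choline-14 and CHAPS, **using no more CHAPS than Fos-choline-14 by weight**. Loading the buffer with the milder detergent seems safer, but at a four- to fivefold excess it yields oligomers or aggregates. Binding survives with only 0.1% CHAPS. Its critical micelle concentration, about 0.5%, need not be reached when Fos-choline-14 makes the micelles.

1. Work in 50 mM HEPES, pH 7.4, with 500 mM NaCl and 1 µM D600. Add one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Treat membranes (2 mg/mL protein) with **0.25% Fos-choline-14 and 0.1% CHAPS**, plus 1 mM PMSF, for five minutes at room temperature.
3. Remove insoluble material at 100,000 × g for 45 minutes.
4. Keep **both detergents at 0.1%** on the affinity and sizing columns, and save the monomer fractions.
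5. Verify their size by negative-stain microscopy. Neither uniformity nor binding excludes oligomers.
6. Dilute a sample into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate for saturation binding, using gamma globulin and PEG precipitation before filtration. The apparent active fraction equals Bmax (pmol/mg) × mass (kDa) ÷ 1,000,000.
7. If tuning is required, leave Fos-choline-14 unchanged and find the least CHAPS that maintains monomer binding.
8. Benchmark affinities against mammalian membranes, since those in yeast membranes are often ten- to a hundredfold weaker. Confirm G protein activation in nanodiscs before imaging.

Limits: Expect only around a tenth of the protein to appear active, so many spots may ignore agonist. Do not automatically interpret them as a resting state. The recipe has limited support, covering few mixtures and only MT1, so repeat the size and binding checks on your labeled construct.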